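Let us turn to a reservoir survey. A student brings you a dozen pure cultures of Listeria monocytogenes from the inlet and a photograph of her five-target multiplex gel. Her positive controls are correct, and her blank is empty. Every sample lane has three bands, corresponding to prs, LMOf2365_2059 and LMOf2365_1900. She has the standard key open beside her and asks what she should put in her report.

With water isolates, you should ask whether any lane shows prs and LMOf2365_2059 alone. That apparent 1/2b pattern can conceal a 4b clone missing LMOf2365_1900, or a 1/2a strain that lost lmo0737 and gained LMOf2365_2059, so it calls for sequencing or full O and H serology. Now look at her gel. LMOf2365_1900 is present in every lane, so none of her isolates has the ambiguous pattern. She can read the key as usual and report PCR serogroup IVb, which covers 4b and its rarer relatives 4d and 4e.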